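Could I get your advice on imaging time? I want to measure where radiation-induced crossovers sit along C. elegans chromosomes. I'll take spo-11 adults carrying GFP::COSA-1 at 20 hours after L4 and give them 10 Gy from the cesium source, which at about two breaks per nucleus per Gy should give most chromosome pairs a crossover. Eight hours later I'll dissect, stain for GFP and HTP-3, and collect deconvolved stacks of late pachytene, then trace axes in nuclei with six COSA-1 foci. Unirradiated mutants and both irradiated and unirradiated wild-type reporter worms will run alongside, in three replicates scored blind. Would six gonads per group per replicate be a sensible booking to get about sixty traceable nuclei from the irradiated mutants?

Your numbers leave a reasonable margin. Twenty breaks spread randomly over six chromosome pairs leave each pair about a 4 percent chance of receiving none, so roughly 80 percent of nuclei could reach six foci if breaks convert efficiently. Eighteen mutant gonads need to supply only three or four usable nuclei each. If you image about twenty late pachytene nuclei per gonad, with only half showing six foci and half of those traceable, you would get ninety. Those fractions are my guesses, with tracing the least certain.

The nuclei keep moving after irradiation, so some that were too advanced to make crossovers could in principle dilute your sample. At roughly one row per hour, however, eight hours should carry most of those onward and replace them with nuclei that were still competent when hit. Apoptosis will remove some along the way, but at this modest dose I would not expect it to exhaust your margin. Surplus breaks should mostly be repaired as noncrossovers or from the sister chromatid, and interference should keep them from adding COSA-1 foci.

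COSA-1 can also form occasional foci in spo-11 mutants without induced breaks. These are very unlikely to mimic six foci on six separate axes, and your unirradiated mutants will show that background. Selecting six-focus nuclei does mean that your positions describe nuclei with a full crossover complement, which suits the comparison with wild type. Your irradiated wild type will show whether the exposure itself disturbs axes or focus placement.

Book the six gonads per group per replicate and run it as planned. That should give you about sixty traceable irradiated mutant nuclei across the three replicates, and quite possibly more.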